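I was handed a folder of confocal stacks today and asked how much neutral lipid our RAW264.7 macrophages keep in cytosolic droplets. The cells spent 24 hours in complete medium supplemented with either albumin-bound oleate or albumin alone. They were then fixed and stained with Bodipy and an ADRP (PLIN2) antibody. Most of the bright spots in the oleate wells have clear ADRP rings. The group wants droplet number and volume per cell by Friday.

My first question is whether a ring means a droplet here. It can mislead when macrophages take up something that impairs lysosomal processing. With LDL enriched in cholesteryl hemisuccinate, convincing ADRP rings can surround lipid that appears to be mainly endolysosomal. In that situation I would test the ringed structures for a LAMP-2 border before naming them. That evidence comes from one cell line at high doses, and other labs' results are mixed, so anyone using that load should check it with a costain in their own cells.

These cells, however, received oleate on albumin. The fatty acid is esterified at the endoplasmic reticulum and packaged into droplets without needing lysosomal hydrolysis. There was no hemiester or other treatment expected to stall the lysosomes. ADRP is a useful droplet marker under these conditions, so the two channels I have will do the job.

1. I will confirm that both groups were imaged with the same settings and that the signal is not saturated.
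2. I will outline individual cells, excluding any that are cut off by the edge of the field.
3. I will segment the Bodipy channel in three dimensions with one threshold for both groups, splitting objects that touch.
4. I will inspect single slices for ADRP around each object and count the ringed ones as droplets. Objects too small to score will be listed separately.
5. For each cell, I will record droplet number and summed droplet volume. The droplet fraction is that volume divided by the cell's total Bodipy volume.
6. I will average within each independent culture and compare oleate with albumin alone, treating cultures as the replicates.

Friday's report will call the ringed structures cytosolic lipid droplets, and I can start segmenting this afternoon.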